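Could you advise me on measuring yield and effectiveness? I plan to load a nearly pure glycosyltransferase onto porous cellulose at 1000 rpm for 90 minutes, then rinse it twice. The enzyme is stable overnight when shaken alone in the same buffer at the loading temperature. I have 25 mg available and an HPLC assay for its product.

Most people would worry about the enzyme ageing during loading, but its overnight stability answers that.

My concern is that you will infer binding from a total, and whatever your control fails to reproduce gets included in it. X-ray estimates of metal bound to peptide aggregates can similarly run high, probably because the aggregates gather salt that a salt-only blank cannot account for. If your total is lost activity, inactivation will be booked as binding, potentially doubling yield and halving effectiveness.

Once cellulose is in the shaking tube, even your stable enzyme can lose activity while remaining dissolved. So measure protein at the start and in the supernatant plus both rinses. Blank against buffer shaken with cellulose, and make sure there is no precipitate. Yield is the missing protein over the starting protein. Effectiveness is the rinsed carrier's activity divided by (missing protein × starting U/mg).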